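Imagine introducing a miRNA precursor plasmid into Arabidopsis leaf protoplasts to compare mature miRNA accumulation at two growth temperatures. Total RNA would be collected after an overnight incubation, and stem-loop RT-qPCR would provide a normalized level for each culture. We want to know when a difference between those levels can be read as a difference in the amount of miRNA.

Stem-loop assays can respond to precursor plasmid, so any that accompanies the protoplast RNA may give signal = miRNA + plasmid. Omitting reverse transcriptase removes the first term and most of the second, so a negative control proves little. DNase targets the second.

Therefore assay DNase-treated and mock-treated aliquots, each with and without reverse transcriptase, beside digested and undigested plasmid. If digested plasmid stays well above background, improve the digestion. If it clears and the sample's normalized level holds steady, treatment is optional. If that level falls, conclude that DNA carried over, and compare temperatures using treated RNA only.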